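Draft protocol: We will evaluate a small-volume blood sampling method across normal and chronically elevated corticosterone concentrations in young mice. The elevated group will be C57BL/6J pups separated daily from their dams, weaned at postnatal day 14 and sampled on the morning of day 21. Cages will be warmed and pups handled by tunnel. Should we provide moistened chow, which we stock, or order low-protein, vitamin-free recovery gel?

Comments: The draft treats two sources of nourishment as interchangeable. Wherever one lacks supporting ingredients, a response attributed to the organism or procedure may really depend on the food. A pigment-forming skin yeast can look weak on one agar and strong on another, possibly for want of sulfur.

Here the dependence runs the other way, with the poorer food giving the signal. Choosing chow would probably leave you without a high range. Pups on moistened chow stay near control weight and corticosterone, while those on gel alone are lighter and have raised corticosterone, which may partly reflect malnutrition. Gel suits your purpose better.

1. Agree on humane endpoints for failure to grow, and record any rescue chow.
2. Supply one cup per litter of up to four pups, otherwise two, renewed every two to three days.
3. Confirm the rise in several pilot litters, checking each sex.
4. Describe the animals as exposed to both separation and nutritional stress.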